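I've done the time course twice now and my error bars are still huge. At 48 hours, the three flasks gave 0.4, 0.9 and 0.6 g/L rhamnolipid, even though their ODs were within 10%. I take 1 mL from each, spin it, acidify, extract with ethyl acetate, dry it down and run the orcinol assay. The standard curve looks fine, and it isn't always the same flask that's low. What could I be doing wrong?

My best bet is variable extraction, since growth matches and the low flask changes. A standard curve made directly in water wouldn't reveal that. Rhamnolipid needs to be protonated to extract well, and a fixed dose of acid can leave buffered medium at different pH values. Bring every sample to about pH 3, correcting any overshoot with NaOH, because too much or too little acid can produce an interphase, a layer between the liquids that probably traps product with protein. Then extract three times with 1 mL ethyl acetate, vortexing for a full minute and spinning each time. Always remove cells before acidifying, and keep any precipitate or interphase that forms afterwards. The best pH may vary with strain and medium, so if an interphase persists, try pH 2, 3, 4 and 5 in triplicate and choose the one that puts most rhamnolipid in the solvent.

Next comes redissolving. The dried film sticks to the tube and dissolves poorly in plain water, especially with residual acid. Take it up in a small, measured volume of methanol or dilute sodium bicarbonate, vortex thoroughly and prepare the standards in the same solvent. Also leave a margin above the interface when collecting, since orcinol responds strongly to any sugar carried over from the medium.

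Sampling is the other likely source. Rhamnolipid concentrates in foam and associates with residual oil, if that's your carbon source. Let the foam collapse, swirl gently and sample below the surface. With oil cultures, take a larger sample and avoid the oil layer after spinning.

To tell these apart in an afternoon, split one clarified supernatant into five portions, extract each, and assay each extract in triplicate. Include uninoculated medium with and without a known rhamnolipid spike, and spike some supernatant too, since fresh medium lacks the culture's proteins. Scatter between extracts points to extraction or redissolving. Scatter within an extract points to the assay, so use fresh reagent, mix the viscous acid thoroughly and heat everything together, typically for 30 minutes at 80 °C. If both agree within about 10%, compare several separate samples from one flask.

If those agree too, the flasks really differ, which can happen at similar ODs because production is sensitive to aeration and nutrient limitation. Match fill volumes, closures and inocula, and weigh the flasks to track evaporation. HPLC is the fallback if orcinol stays noisy.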